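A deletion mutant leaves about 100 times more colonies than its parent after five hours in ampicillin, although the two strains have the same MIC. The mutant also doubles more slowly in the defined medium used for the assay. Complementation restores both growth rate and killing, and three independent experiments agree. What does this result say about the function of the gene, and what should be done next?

The deletion increases colony recovery after ampicillin, but the likeliest explanation is simply slower growth, because beta-lactam killing is roughly proportional to growth rate. A parent that loses four logs and a mutant that grows half as fast and loses two would give exactly this difference. Plating may also exaggerate the gap: in minimal medium, faster cultures can leave damaged survivors that recover in liquid but fail on rich agar, while slower cultures lose few. Complementation ties both phenotypes to the gene without separating them, so the gene is needed for normal growth in this medium, while a specific role in tolerance remains unproven.

First, check whether plating biases your strains. Count washed samples of both, before and after treatment, on plates and by most probable number (MPN), scoring growth in replicate tenfold dilutions in drug-free assay medium. Allow about 30 doubling times. If the gap shrinks, use MPN from then on.

Next, compare the strains at matched growth rates. Slow the parent with several poorer carbon sources, plot killing rate against growth rate, and see whether the mutant falls on the same line. Also try a medium or supplement that corrects the growth defect, which may reveal what the gene does. A chemostat is the fallback if rates cannot be matched.

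Use full kill curves, sampling at 0, 0.5, 1, 2, 3, 5 and 24 hours in at least ten times the MIC. Start at equal densities after about ten generations of exponential growth, to dilute out dormant cells from the overnight culture.

The quickest check on growth rate is to replot survival against time divided by each strain's doubling time. If the curves coincide, growth rate is sufficient explanation. A shallower initial slope suggests additional tolerance, and a higher plateau suggests more persisters. Either would justify mechanistic work.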